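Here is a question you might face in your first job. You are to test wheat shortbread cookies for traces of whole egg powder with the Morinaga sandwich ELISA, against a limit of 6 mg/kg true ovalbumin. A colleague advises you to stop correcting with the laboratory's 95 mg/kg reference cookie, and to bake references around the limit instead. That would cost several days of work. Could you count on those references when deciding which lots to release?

Yes, that is the right basis for release. It removes the mismatch in concentration between your reference and your decision. In baked wheat cookies, this kit finds about eighty percent of the ovalbumin at levels like 95 mg/kg, but little more than a third at a few mg/kg. So the old correction tells you about half of what is there. A matching cookie at the limit suffers the same loss as a product at the limit, and shows you directly what a borderline lot reads. We don't know the cause of the decline, and you don't need it to make that comparison.

Here is what you do. Take your shortbread recipe and make a blank and batches at 3, 6 and 12 mg/kg. Put the egg into the dough, since it has to go through the oven just as the contamination would. You can use a diluted premix to make the weighing manageable. Bake as production does, then weigh the cookies. The ovalbumin you added, divided by that finished weight, is your true concentration.

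Next, grind and extract these references alongside your samples, with replicates to show the scatter. Until you have their readings, hold every lot that would fail at a plausible low recovery. A raw reading of 3, for instance, could easily mean 8.

You may also want a concentration for the report. Straight-line interpolation is the first thing to try, though you have to check its accuracy. Find the reference readings y1 and y2 on either side of your reading y, take their true contents c1 and c2, and compute c1 + (y − y1)(c2 − c1)/(y2 − y1). Try it on another 6 mg/kg batch, prepared independently, and never extrapolate beneath your lowest level.

So spend the days baking, and sign off only those lots that read lower than the 6 mg/kg cookie by more than your measurement uncertainty.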